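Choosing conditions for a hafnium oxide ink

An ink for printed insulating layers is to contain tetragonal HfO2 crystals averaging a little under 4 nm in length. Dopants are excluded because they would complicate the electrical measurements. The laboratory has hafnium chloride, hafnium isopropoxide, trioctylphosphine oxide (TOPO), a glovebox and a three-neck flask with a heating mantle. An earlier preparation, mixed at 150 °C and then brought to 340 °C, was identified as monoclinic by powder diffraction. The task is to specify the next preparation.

The solvent must be at its final temperature before it meets the precursors. A mixture that is heated slowly spends many minutes between 200 and 340 °C, where elongated monoclinic crystals are believed to start growing. Capping the temperature does nothing to prevent this. Introducing the solids into hot TOPO instead gives compact tetragonal particles. The explanation is an inference, but the difference is reproducible at the scale below.

First, work in the glovebox to combine 2 mmol of HfCl4 (0.64 g) and 2 mmol of hafnium isopropoxide (0.95 g of the isopropanol adduct). Close the powder inside a glass vessel that mates with the flask.

Second, heat 10 g of degassed TOPO, with nothing else in the 100 mL flask, to 390 °C under argon. Addition at 340 °C also gives the tetragonal phase, but the dots are a little over 4 nm long. The higher setting brings them just below that size, as this ink requires. Do not exchange the solvent for triphenylphosphine oxide, which produces monoclinic prisms.

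Third, empty the vessel into the rapidly stirred liquid all at once, against a counterflow of argon. A shield and hood venting are necessary because corrosive, flammable vapors may be released quickly.

Fourth, hold the temperature, initially for two hours. This time is not optimized, so use aliquots to adjust it. Wash with acetone after cooling to around 80 °C.

Finally, collect an X-ray or wide-area electron diffraction pattern, which will reveal monoclinic material more readily than it separates tetragonal from cubic. Size a few hundred crystals by TEM, keeping the dose low so that the beam does not transform them. An aspect ratio around 1.3 is normal, while 2 or above calls for checking the addition temperature. Slightly exceeding the predicted stability limit of 3.6 nm is acceptable. Phase retention in films is untested, so check again after stripping ligands or annealing.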